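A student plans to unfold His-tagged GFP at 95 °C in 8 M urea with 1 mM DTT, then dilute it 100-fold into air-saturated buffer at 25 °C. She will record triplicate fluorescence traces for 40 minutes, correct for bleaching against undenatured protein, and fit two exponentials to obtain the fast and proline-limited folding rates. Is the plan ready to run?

Notice that the number of signal sources is stipulated and never tested. When a model lacks a source, the fit distributes that signal among the terms it has, often with little visible misfit. In MRI measurements of brain blood flow, for example, treating cerebrospinal fluid as silent hands its signal to neighbouring grey matter, whose flow is then overstated.

Here the source treated as silent is chromophore maturation. Mature chromophores survive unfolding, but purified preparations probably also contain immature molecules that mature once refolded. The nearest term is the proline-limited phase, which should stretch to cover the late rise, giving too low a rate in all three replicates.

The plan needs amending, because maturation can supply 10–20% of recovery, at about 0.02 min⁻¹, even in GFP that was never deliberately reduced. The student should record for over three hours and fit a third exponential with its rate free, retaining it if the data support it. She should also denature a portion with 5 mM dithionite, dilute it into dithionite-free buffer, and fit its reoxidation with one exponential. If the two rates agree, she should report the third amplitude as maturation and give the folding fractions as A1/(A1 + A2) and A2/(A1 + A2).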